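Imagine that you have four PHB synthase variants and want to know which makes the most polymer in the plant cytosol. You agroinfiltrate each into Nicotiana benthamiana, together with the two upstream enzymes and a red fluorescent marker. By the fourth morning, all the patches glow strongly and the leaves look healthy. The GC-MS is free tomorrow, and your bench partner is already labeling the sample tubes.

Leave those leaves on the plant. The glow tells you that protein is being made, but the polymer lags far behind it. Sample now and four working synthases could give you four blanks. Instead, infiltrate the same patches and your controls again on day 5, using fresh cultures, and harvest on day 13. Yes, PHB can stress a plant, so write down any damage. But you need measurable polymer to rank anything. We don't know that day 13 is best, so go earlier only if a pilot supports it.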